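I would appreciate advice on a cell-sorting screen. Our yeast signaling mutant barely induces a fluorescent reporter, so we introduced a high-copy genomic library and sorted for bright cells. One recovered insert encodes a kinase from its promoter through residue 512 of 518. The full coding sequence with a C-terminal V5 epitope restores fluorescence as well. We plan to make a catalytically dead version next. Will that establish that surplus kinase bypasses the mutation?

A ribosome keeps translating until it meets a stop codon, even after crossing from insert into vector. Your sorted clone therefore makes a kinase missing six residues and probably carrying new ones. V5 also modifies that end, so both bright populations could reflect an altered terminus. A dead version could lose activity under either explanation.

Begin by sequencing the two insert boundaries and deriving the actual protein. Next, and most importantly, clone all 518 codons with the natural stop, promoter and 3′ UTR into the screening vector, without an epitope. Measure it alongside the sorted clone, the V5 construct and empty vector, using the same medium, induction and gates.

A comparable fluorescence shift supports bypass by surplus normal kinase. If the cells stay dim, recreate the sorted allele and compare it with the V5 version under identical regulatory sequences. Brightness from both points to a changed end, though it does not reveal the mechanism.

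Only then introduce your inactivating substitution, into both a working construct and the original clone, and check that protein abundance holds. Name the exact active allele in your report.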